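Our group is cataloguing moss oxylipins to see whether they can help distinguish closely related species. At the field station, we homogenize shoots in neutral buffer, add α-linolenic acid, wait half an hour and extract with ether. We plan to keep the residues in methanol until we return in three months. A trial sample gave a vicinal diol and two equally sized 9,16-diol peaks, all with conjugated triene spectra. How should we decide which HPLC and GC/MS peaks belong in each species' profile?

First make sure that storage cannot add peaks to the catalogue. Your diols hint at a leukotriene A-type epoxide, and such compounds need not disappear in seconds as leukotriene A4 does. The 15,16-epoxytriene from your substrate seems able to persist through a neutral half-hour incubation and into the ether. Left in methanol, it slowly yields a 1:1 pair of 9-methoxy-16-hydroxy acids that could pass for species markers.

Keep acid to a minimum, dry the ether and remove it without heat. Divide each residue between dry acetonitrile for the catalogue and methanol for comparison. Store both in amber vials under argon at −80°C, and keep later methanol treatments short.

Identify peaks by GC/MS, since their ultraviolet spectra overlap. As silylated methyl esters, the adducts have a calculated mass of 410 and the diols 468. Record any equal pair that accumulates only in methanol as an artifact indicating epoxide formation.

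The evidence comes from one enzyme system, so moss homogenates may behave differently. Acetonitrile storage is also untested, so bring back living shoots and compare fresh extracts with stored ones.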